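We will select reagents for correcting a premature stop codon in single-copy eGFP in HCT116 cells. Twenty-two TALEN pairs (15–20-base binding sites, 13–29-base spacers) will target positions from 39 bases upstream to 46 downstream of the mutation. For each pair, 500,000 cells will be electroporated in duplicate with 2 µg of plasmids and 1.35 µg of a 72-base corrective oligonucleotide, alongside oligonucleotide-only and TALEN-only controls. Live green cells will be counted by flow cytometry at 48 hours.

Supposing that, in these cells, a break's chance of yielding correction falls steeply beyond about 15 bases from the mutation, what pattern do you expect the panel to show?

A TALEN pair cuts within its spacer, so the relevant distance runs from roughly the spacer's midpoint to the stop codon. The panel extends well beyond 15 bases on both sides and should therefore capture the falloff. The 72-base oligonucleotide, if centred, reaches about 36 bases each way, which further disadvantages the outermost cuts.

The controls make the counts interpretable. Oligonucleotide alone should give a low correction rate. TALENs alone should give almost no green cells, because end joining rarely removes the stop while preserving a functional protein. Forty-eight hours is enough for corrected cells to fluoresce. Pairs will differ in cutting efficiency, so neighbours may rank unevenly and an occasional close pair may fail.

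Expect a somewhat ragged peak centred near the mutation. Active pairs cutting within about 15 bases on either side should give clearly more green cells than oligonucleotide alone, while more distant pairs fall towards that baseline. Choose the best reproducible performers from the central group.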